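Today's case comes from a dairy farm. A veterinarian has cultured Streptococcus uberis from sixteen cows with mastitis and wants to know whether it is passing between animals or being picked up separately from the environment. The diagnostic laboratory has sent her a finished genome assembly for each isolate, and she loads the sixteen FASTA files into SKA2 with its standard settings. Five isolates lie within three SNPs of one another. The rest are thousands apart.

The usual approach is to accept the defaults and read off the distances, and its flaw appears when the input is raw reads below about 30×. SKA2 then demands five copies of each k-mer, and plenty of real ones fall short. Around 20× you can lose most of your SNPs and see a cluster that is tighter than the truth. In that situation you would examine the counts with `ska cov` and rebuild with a lower minimum, usually about 3.

Now, what did our veterinarian load? She loaded finished assemblies. The count filter is not applied to assemblies, so it cannot have removed anything. There is no threshold to tune, and her standard run was the right one.

Let us walk through it. First, she runs `ska build` on the sixteen FASTA files, using one value of k for them all. This records each split k-mer, which is a pair of flanks with a middle base that is free to vary.

Second, she looks at `ska nk` as routine housekeeping. The genome is a little under two million bases long, so each isolate should have about that many split k-mers.

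Third, she runs `ska distance`, which counts the places where the flanks match and the middle bases differ. She also glances at the unmatched k-mers for each pair, since isolates can differ in gene content too.

Fourth, she reads the distances alongside the farm records. The ordinary limits of split k-mers apply, in that repeats and very closely spaced variants can be missed. But the gap between three SNPs and thousands is plain. Five cows carry essentially the same strain, which fits spread between them or a shared source, while the other eleven look like separate acquisitions.

Finally, she writes down the software version, the value of k and the input type. She reports the cluster as it stands, and goes to find out whether those five cows share a milking unit or a pen.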